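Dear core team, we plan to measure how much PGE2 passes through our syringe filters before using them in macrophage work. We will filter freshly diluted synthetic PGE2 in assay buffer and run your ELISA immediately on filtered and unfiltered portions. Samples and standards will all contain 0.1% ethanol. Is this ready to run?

Solvent interference would be the usual concern, but your standards match the samples.

You are translating a total response into one compound, which overestimates it if anything else responds. Weighing a seaweed extract's calcium precipitate overstates alginate in that way, since other material precipitates with it. With activated macrophages, PGE2 ELISAs can read notably high, probably because other cyclooxygenase products bind. That finding isn't universal, so supernatant values should count as relative until checked by isotope-dilution LC-MS/MS.

The problem needs those other lipids, however, and your tubes contain only fresh synthetic PGE2, with no cells to make any. Go ahead with the ELISA. Read both portions against the standard curve, and divide the filtered concentration by the unfiltered one to obtain recovery.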